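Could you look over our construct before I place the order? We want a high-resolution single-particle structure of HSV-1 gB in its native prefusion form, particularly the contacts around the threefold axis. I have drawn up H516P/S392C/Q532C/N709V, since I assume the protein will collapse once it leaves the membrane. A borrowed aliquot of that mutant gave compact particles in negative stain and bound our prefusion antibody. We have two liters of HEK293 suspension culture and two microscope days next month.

Order wild type instead. Your mutant adopts an open, primed conformation, which disrupts the very contacts you want. The closed trimer has straight central helices, as does the postfusion trimer, so H516P probably penalizes both and leaves the kinked intermediate. Compact particles and antibody binding cannot reliably tell primed from closed.

1. Express residues 31–904 behind a signal peptide and an N-terminal affinity tag. This retains two natural restraints: the tethering helix around residues 90–105, and the membrane-proximal region that holds the fusion loops.
2. Solubilize in DDM/CHS at pH 8. Expect around four particles in five to be closed. That estimate rests on limited evidence, and counts can miss aggregated postfusion protein, so inspect your own preparation.
3. Subclassify the prefusion-like particles in 3D. Refine those with tightly bundled, straight helices and a sealed apex separately from those that look cracked from above.
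4. Should you need a single population, make S392C/A527C with no proline. Avoid Q532C, which lies where the 392 loop travels during opening. Compare the result with wild type, because the disulfide distorts that loop.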